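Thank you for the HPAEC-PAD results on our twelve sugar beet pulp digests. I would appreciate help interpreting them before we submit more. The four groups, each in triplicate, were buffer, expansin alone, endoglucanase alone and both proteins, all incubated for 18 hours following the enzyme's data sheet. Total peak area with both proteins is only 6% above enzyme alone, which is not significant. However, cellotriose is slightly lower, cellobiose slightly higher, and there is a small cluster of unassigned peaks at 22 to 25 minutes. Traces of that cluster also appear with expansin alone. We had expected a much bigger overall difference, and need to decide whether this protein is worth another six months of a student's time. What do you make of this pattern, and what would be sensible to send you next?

These results do not show a convincing boost, but I would give the protein another month before deciding. Data sheet conditions usually drive digestion towards completion, so by 18 hours the enzyme alone may have caught up with any acceleration. Slightly less cellotriose and more cellobiose would fit digestion being a little further advanced, although that could also be noise or a trace of contaminating glucanase.

I would not count the late cluster as evidence of expansin action yet. Expansins are not known to hydrolyse polysaccharides, so its appearance with expansin alone most likely reflects a contaminating enzyme acting on the pulp's abundant arabinan or other pectin. It could also be material in the protein stock, such as host glycans, or, more interestingly, existing fragments freed by wall loosening. Retention time alone cannot distinguish these.

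First, use a reducing-sugar assay in your own lab to try a tenth and a hundredth of the enzyme dose at 1, 4 and 18 hours, with and without expansin at about 5 mg per g of washed pulp. Choose a point where enzyme alone releases about a quarter of its plateau yield. Repeat it one pH unit either side of the data sheet value and at your intended process pH. An expansin's boost can vanish at the partner enzyme's optimum, though that may not apply to your pair. Keep the pH where expansin adds most sugar, since a low baseline inflates percentages.

Then send us the same four groups at that point, plus enzyme with BSA or, better, an identically purified inactive expansin mutant, all in triplicate. For the cluster, add single 18-hour samples of expansin without pulp, boiled expansin with pulp, and soluble beet arabinan and pectin, each with and without expansin. Peaks without pulp implicate the stock, while new oligosaccharides from soluble polymers indicate a contaminating enzyme and call for further purification. Spin off the solids, boil the supernatants promptly and send them frozen.

I would commit the six months if two independent preparations give a dose-dependent gain over the protein control, with 20% as a reasonable threshold. If pulp shows nothing at any pH, try filter paper once, since pectin may be masking the cellulose. If both are negative, I would move the student on.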